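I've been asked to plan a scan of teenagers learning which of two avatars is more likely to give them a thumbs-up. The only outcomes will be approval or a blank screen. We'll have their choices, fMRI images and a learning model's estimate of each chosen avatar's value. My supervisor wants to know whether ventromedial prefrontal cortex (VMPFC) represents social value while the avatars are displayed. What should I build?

First, I need a confidence rating between every choice and its feedback, so that confidence and value can share one regression. In young adults learning from monetary gains and losses, ratings predict VMPFC viewing activity better than fitted value. I can't assume that for teenagers earning approval, but if it applies, a value-only model would overstate my evidence.

In a pilot, I'll z-score both variables within participant and run and inspect collinearity. I'll fit value alone, then both on one viewing regressor with orthogonalisation off. Within an independent VMPFC mask, I'll test the joint coefficients against zero and compare them with a paired t-test.

My labmate asks, "What causes that advantage in adults, and would the answer change your plan?"

It could be that VMPFC follows confidence, that ratings measure subjective value better than the model does, or that the region carries both. My plan is the same in each case, because value alone can't show an effect beyond confidence. I'll add the ratings and make that claim only if value survives alongside them.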